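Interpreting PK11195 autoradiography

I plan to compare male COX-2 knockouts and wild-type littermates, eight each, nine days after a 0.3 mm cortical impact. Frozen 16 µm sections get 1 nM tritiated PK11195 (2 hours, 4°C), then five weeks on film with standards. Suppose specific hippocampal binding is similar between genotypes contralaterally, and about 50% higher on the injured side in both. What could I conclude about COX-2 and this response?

Let's sketch four bars, one for each side in each genotype. PK11195 binds TSPO, which rises after injury mainly in activated microglia and macrophages, with some contribution from astrocytes. Our comparison is the size of that rise.

First, could the knockouts start from a different baseline? If they did, equal percentage increases could hide unequal absolute responses. But contralateral binding is similar, and calibrated against standards, so both the absolute and relative increases match. The opposite hippocampus is not truly uninjured, but to mislead us, a baseline difference would have to be offset almost exactly by a different contralateral response, with the injured sides also happening to agree. That is an unlikely coincidence after a mild focal impact. We would need shams to describe naive binding or a brain-wide response, but this comparison stands without them.

Second, could a ceiling make the genotypes look alike? At 1 nM, the tracer occupies only part of the available sites, and binding still scales with their number provided affinity is unchanged. Five weeks is an ordinary film exposure for tritium, and the standards will show whether the readings lie in the usable range. Seeing a 50% rise also tells us that there was a response for the knockout to reduce.

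We can therefore conclude that COX-2 is not required for the injury-related increase in hippocampal PK11195 binding at nine days in these male mice, and that its deletion has no detectable effect on the size of that increase. We should report the genotype difference in the injured-minus-contralateral values with its confidence interval, which shows how large a partial contribution remains possible. The conclusion applies to this marker of glial activation at this time after lifelong gene loss, so it does not establish what acute COX-2 inhibition would do.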